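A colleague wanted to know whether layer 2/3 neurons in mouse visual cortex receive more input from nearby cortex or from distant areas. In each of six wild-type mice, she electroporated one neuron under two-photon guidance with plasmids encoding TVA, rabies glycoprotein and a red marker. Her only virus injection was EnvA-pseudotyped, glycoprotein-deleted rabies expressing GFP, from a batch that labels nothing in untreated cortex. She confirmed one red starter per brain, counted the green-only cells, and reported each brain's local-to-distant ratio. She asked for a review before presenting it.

Her analysis is appropriate. Local counts become inflated when a Cre-dependent helper virus infects many neurons and leaks enough TVA to admit rabies directly, without a visible tag. Such experiments need matched no-Cre controls and subtraction of their local counts. Here, TVA was delivered to one neuron by electroporation, so there is no surrounding population of helper-infected cells to leak it. She can count the green-only cells as inputs and present the ratios as calculated, noting as usual that tracing labels only a fraction of a neuron's partners.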